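Why would a perfectly good enzyme leave its job unfinished? Take the protease Alcalase, acting on blood plasma. Small solutes in the plasma hold back cleavage, and the effect grows at high loading, so the protein itself gets the blame. Dialyse those solutes away, and cleavage rises.

Or take USER II, an enzyme mix that opens hairpin adapters in sequencing libraries. It cuts free adapter well, but add it to a finished ligation and most of the product stays closed. Some leftover probably inhibits it, and a column cleanup restores cutting. In both cases, the trouble seems to lie in the company that the substrate keeps.

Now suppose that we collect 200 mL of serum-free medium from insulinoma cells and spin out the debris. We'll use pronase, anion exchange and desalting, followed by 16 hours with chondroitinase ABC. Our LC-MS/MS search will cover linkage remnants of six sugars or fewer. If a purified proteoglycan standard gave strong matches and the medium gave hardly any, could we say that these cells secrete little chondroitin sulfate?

Notice that only the sample brings a crowd of other molecules into the digest, so the standard escapes any interference. It reassures us no more than the free adapter does. And in place of the plasma solutes, we have nucleic acids, which follow the sugar chains through anion exchange and inhibit chondroitinase ABC. Sixteen hours can leave mostly eight-sugar remnants. Our software would pass over them, and we would underestimate what the cells make.

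Can we borrow the dialysis? Not directly, because these inhibitors are large, and we have to cut them up first. Give the desalted material two hours with benzonase at 37 °C, in pH 8.0 Tris with magnesium and calcium. Heat-inactivate, wash the pieces through an ultrafilter, and then add your chondroitinase. If the data have already been collected, search again, keeping the hexasaccharides and adding longer remnants, starting with octasaccharides at 1372.3924 Da plus 79.9568 Da per sulfate.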